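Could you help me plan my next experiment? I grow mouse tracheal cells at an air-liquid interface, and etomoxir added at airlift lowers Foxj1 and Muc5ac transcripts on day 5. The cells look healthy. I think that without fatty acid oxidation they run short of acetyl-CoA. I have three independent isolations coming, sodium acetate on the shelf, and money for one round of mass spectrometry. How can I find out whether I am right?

Most people would add 5 mM acetate to the etomoxir wells and look for recovery. However, that much acetate or citrate can stop airway differentiation by itself, even after pH adjustment. Feedback on fatty acid oxidation is a possible, unproven cause. Your rescue could fail even with a correct hypothesis and a measured rise in acetyl-CoA, so hold off on mass spectrometry.

1. Split each isolation into vehicle (V), etomoxir (I), acetate alone (S), and both (B), matching pH and sodium. Collect day 0 RNA to verify normal marker induction.

2. Look at acetate alone first. Using mean log expression, the fraction rescued is (B − I)/(V − I), but a perfect bypass would reach only about (S − I)/(V − I). If that ceiling is near zero, report the rescue as uninformative.

3. If acetate suppresses the markers, titrate down and repeat at a harmless dose, if one exists. Only then pay to confirm that it replenishes acetyl-CoA.

4. In wells without etomoxir, separately inhibit the citrate carrier SLC25A1 and ATP citrate lyase from airlift. Unvalidated starting doses are 2 mM benzenetricarboxylate and 60 µM SB204990, respectively. Count mature cells around day 10.

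5. Confirm depletion, for example through histone acetylation, because ACSS2 can compensate using acetate. Before accepting a null, knock down either target or try the lyase inhibitor BMS-303141, since these can reduce ciliation.

6. Read impaired differentiation in healthy cells as consistent with a cytosolic shortage. Normal differentiation despite depletion argues against one, and would make other outputs of fatty acid oxidation, such as protein glycosylation, worth examining. Neither outcome tests the mitochondrial pool.

The evidence for supplement suppression is thin, and labs disagree about the effects of blocking supply, so let steps 2 and 5 tell you how your cultures behave.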